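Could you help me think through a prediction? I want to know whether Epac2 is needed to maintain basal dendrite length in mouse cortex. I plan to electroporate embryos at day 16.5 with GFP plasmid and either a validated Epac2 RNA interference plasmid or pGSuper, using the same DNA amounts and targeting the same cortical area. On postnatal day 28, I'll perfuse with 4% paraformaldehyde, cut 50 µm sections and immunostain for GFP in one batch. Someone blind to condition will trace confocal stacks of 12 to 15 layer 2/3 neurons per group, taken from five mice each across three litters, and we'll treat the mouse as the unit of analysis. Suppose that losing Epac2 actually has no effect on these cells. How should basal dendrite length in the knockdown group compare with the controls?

Imagine that you finish with convincingly shorter dendrites in the knockdown group, although Epac2 is irrelevant and the controls look healthy. Working backwards, the tracer might have seen less of each arbor. Blinding cannot correct for faint branches, and a 50 µm section cuts off many basal dendrites. To create a difference, though, those losses must be unequal between groups. You have the same GFP plasmid, matched DNA amounts, one staining batch and the same section thickness. Immunostaining should make even moderately expressing cells traceable, so I would expect truncation to lower both means similarly, with little bias from brightness.

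Further back, the groups might contain different kinds of neurons, since arbor size varies with cortical area, depth and animal. Electroporating the same area on the same embryonic day labels closely matched populations. Provided both conditions are represented across the litters, the remaining variation should mostly add scatter, which your analysis by mouse accounts for.

The step that your control really cannot see is hairpin expression itself. Empty pGSuper doesn't reproduce off-target silencing or competition with endogenous microRNAs, either of which could alter dendrites over several weeks. This is the most credible route to a false positive, but it requires this particular hairpin to have a substantial side effect on these cells, and nothing you describe points to one. It would justify a rescue with hairpin-resistant Epac2 if you found a difference, but it gives no good reason to predict one.

If losing Epac2 has no effect, you should expect basal dendrite length to be about the same in both groups, with overlapping mouse means and a knockdown to control ratio near one, within sampling error. Both values will describe the arbor contained in the section, and so will underestimate whole-cell length.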